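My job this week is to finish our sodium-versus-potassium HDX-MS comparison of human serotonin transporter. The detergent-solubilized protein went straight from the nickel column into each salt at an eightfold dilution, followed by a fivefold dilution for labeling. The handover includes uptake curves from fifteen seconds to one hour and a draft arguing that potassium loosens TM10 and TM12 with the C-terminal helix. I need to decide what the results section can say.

Those regions make me cautious. Imidazole can raise their exchange in K+ while having little effect in Na+, so identical carryover need not cancel. Our 240 mM eluate left 30 mM at equilibration and 6 mM at labeling. I should calculate the sodium carryover too.

Location alone proves nothing, since real potassium effects can overlap with imidazole effects, notably in TM12. The evidence is also too narrow to supply a correction factor.

I will dialyze fresh protein into each salt with unchanged detergent and lipids, then verify ligand binding. Each ion gets samples with and without imidazole at our old concentrations and matched pH. Testing Na+ alone would give me false comfort.

For each peptide and time, I will take K+ uptake minus Na+ uptake, then subtract the imidazole-free difference from the add-back difference. With independent samples, this bias has standard error √Σ(s²/n), using each of the four conditions' standard deviation s and replicate count n.

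I will call an increase potassium-induced only if it survives dialysis and exceeds our error, ideally at consecutive times.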